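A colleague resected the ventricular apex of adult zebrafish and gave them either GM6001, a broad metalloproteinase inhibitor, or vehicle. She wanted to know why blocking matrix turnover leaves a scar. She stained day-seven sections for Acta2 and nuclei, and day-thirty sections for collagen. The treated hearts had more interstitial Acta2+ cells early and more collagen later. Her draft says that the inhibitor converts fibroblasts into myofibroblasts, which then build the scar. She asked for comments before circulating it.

The draft assumes that the Acta2+ cells are fibroblasts, and in this model they probably are not. The extra interstitial Acta2+ cells that appear under GM6001 lack a col1a2 fibroblast reporter, so essentially the whole increase could be credited to the wrong cell type. The later scar makes the story persuasive but identifies no cells. Acta2 also misses real activation, because fibroblasts in regenerating zebrafish hearts induce postnb and fn1a/b without detectably raising acta2.

She should proceed as follows, giving priority to the first step.

1. Use col1a2 or tcf21 reporter fish, and co-stain for Acta2 and nuclei. Add an endothelial marker such as fli1a, since the abundant endocardium also transcribes col1a2. Remember that tcf21 labels epicardium too.
2. Collect uninjured hearts, plus treated and vehicle hearts at three and seven days.
3. Check that vascular smooth muscle stains for Acta2, then exclude vessel-associated cells.
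4. Score roughly 650 cells per heart as reporter-only, Acta2-only, double-positive or negative.
5. Divide double-positive cells by all Acta2+ cells. She should expect this fibroblast share to be near zero, but let her counts decide.
6. Confirm absent overlap with a second fibroblast marker or lineage tracing, because reporters can miss cells.
7. Measure activation separately, from fibroblast abundance and from postnb and fn1a/b within fibroblasts.

Her own check matters because the co-staining evidence covers one reporter, one nonspecific inhibitor and only the first week.

For now, she can report "more interstitial Acta2+ cells of undetermined identity". She should add that such cells have been found to lack a fibroblast reporter in this model, so their increase does not demonstrate fibroblast activation. Even "myofibroblast-like" implies too much, as does any claim that they contract or build the scar. Fibroblasts may still contribute to that scar without Acta2.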